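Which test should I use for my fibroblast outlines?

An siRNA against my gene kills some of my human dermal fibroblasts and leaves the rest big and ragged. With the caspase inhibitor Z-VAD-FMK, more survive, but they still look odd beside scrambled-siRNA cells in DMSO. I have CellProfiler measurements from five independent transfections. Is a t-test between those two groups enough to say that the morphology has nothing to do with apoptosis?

Best answer: No, because those groups differ in both siRNA and drug. Repeat with both siRNAs, each with and without Z-VAD-FMK.

The warning comes from fly gut stem cells, where the apoptosis blocker DIAP1 can cause enlargement unaided. Bigger cells there also have more convoluted edges whatever their genotype, so the blocker can imitate both of your phenotypes. That evidence is narrow, and you will have to see whether your drug and fibroblasts behave likewise.

Look at area first. Your drug-treated knockdown must exceed drug-treated scrambled cells to support apoptosis-independent enlargement. If both grow equally, you can't tell.

Next, plot FormFactor (4π × area/perimeter²) against area in each condition. Check the major/minor axis ratio too, since stretching also lowers FormFactor. If shape follows size and sizes differ, keep an area window where the groups are comparable, and test using one median per transfection. Apoptosis is probably not the main cause if knockdown cells stay equally ragged with the drug and are more ragged than drug-only cells. Try other windows, and show counts and unfiltered data.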